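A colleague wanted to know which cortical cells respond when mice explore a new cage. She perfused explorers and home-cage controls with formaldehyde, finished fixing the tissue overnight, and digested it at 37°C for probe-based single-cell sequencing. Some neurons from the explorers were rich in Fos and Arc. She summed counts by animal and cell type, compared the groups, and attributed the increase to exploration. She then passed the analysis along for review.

Her reading is sound. Activation genes become suspect when cells are digested alive, since they can keep responding even on ice. That situation calls for 4-thiouridine labeling during digestion and an intact labeled control. Here, the brains were fixed before any enzyme was added, so the warm incubation could not have induced Fos or Arc. Neither labeling nor a cold digest is needed. She has correctly treated each mouse as a replicate, and after the usual batch checks and multiple-testing correction, she can report the increase with those genes retained.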